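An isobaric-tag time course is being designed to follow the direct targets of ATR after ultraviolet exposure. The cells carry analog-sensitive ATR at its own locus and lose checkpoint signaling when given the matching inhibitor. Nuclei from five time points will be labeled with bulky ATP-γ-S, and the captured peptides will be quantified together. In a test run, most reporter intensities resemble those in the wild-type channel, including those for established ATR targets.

Reporter signal depends on how much thiophosphate the kinase transfers, which inhibitor sensitivity does not measure.

Question 1. Is ATR inactive here?

It need not be, because a functional knock-in can label too weakly.

Question 2. What should change?

Express extra tagged analog-sensitive ATR in that line. Confirm its increase by immunoblot and its binding to ATRIP by immunoprecipitation.

Question 3. How is success judged?

The gain is uncertain for ATR, so require stronger specific labeling and known targets before multiplexing. Test new hits by inhibition at endogenous levels, since overexpression can create artifacts.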